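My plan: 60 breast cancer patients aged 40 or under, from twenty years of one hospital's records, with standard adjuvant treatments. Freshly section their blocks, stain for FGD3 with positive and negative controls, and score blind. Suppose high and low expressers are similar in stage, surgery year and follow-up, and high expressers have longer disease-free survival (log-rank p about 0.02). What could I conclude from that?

Twenty years is long enough for adjuvant treatment to have improved considerably, through taxanes, trastuzumab and changes in endocrine therapy. If high expressers came mostly from later years, perhaps because newer blocks stain better, they could appear to do well simply through better care. That requires FGD3 status to track treatment era, and here the groups are similar in surgery year and follow-up. Both therefore share the older and newer regimens. Changing treatment adds variation in outcome, but it is not a plausible explanation for the gap.

I could conclude that high FGD3 expression is associated with longer disease-free survival in these patients aged 40 or under, and that the association is not readily explained by stage or date of treatment. Fresh sections, staining controls and blind scoring support the reliability of the classification. A log-rank p of about 0.02 means that a separation at least this large would arise about 2% of the time if the groups had the same underlying survival, which is reasonable evidence from a cohort of 60.

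I would report the Kaplan–Meier curves, the number of events in each group, the scoring cut-off and a hazard ratio with its confidence interval, which will probably be wide at this sample size. The result supports FGD3 as a candidate favourable prognostic marker in young breast cancer patients. A larger independent cohort would be the next step, to refine the effect size and establish what it adds to routine markers.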